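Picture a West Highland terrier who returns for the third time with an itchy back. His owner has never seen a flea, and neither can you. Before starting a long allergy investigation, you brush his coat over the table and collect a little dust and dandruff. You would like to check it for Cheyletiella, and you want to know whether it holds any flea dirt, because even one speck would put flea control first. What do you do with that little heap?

Most of you would put it all in liquid paraffin, since you need a slide for the mites anyway. Surely magnification is the best way to find something tiny? Yet in dogs, microscopy can miss close to half of the positives you would find by also using wet paper, and the misses are mainly samples with a speck or two. The likely reason is that a fragment in oil hides among the scale, while in water its blood spreads into a halo much larger than itself.

So divide the sample before any liquid touches it. Make sure you have brushed the whole dog vigorously with your fingertips over a clean surface. Pick out the hair and any bloody crusts, and halve what remains, however clean it looks.

Scatter the first half on white blotting paper, add three drops of water, and let it dry for ten minutes. Use that wait to mount the second half in liquid paraffin. Lower the condenser, set a moderate light, and scan the entire coverslip in rows at forty times total magnification. You are looking for dark red commas or round particles, and for mites and eggs. Then tap the back of the paper to shed the debris and look for reddish halos.

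Here is the rule to remember. A single halo or a single characteristic particle counts as flea dirt. You write "not detected" only when both halves are negative. If you can manage just one flea dirt test on a dog, make it the paper.

Be aware that the evidence is limited, does not cover extensive skin lesions, and tells us which test finds more rather than its true sensitivity. The dog's own blood stains paper too, so look for scratches when only the paper is positive. Finally, you have halved your material for mites, so brush again if you find none and still suspect them.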